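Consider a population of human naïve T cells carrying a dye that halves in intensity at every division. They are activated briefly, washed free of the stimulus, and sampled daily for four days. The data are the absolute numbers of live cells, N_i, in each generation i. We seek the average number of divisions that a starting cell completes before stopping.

Only survivors contribute to these counts. Since i divisions yield 2^i descendants, generation i represents C_i = N_i/2^i founders. The target is therefore the maximum over time of Σ(i × C_i)/ΣC_i.

Excluding variable endogenous IL-2 requires blockade, but deprivation shrinks ΣC_i, destabilizing late estimates. We must preserve founders without advancing generations.

Hence combine 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab (anti-CD25) with 31.6 U/mL IL-2, which does this despite exceeding neutralization. That property rests on limited evidence, so verify against blockade alone that ΣC_i rises while the mean holds.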